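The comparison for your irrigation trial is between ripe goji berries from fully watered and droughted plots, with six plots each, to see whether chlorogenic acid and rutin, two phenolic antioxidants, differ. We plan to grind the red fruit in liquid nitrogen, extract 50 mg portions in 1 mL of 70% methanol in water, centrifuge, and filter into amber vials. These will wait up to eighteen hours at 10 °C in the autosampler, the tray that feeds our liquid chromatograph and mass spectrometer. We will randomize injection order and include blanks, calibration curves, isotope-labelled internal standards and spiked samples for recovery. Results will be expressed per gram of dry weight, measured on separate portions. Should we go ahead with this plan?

Will 70% methanol get both compounds out of the fruit and keep them dissolved? Chlorogenic acid is polar, and rutin dissolves well in aqueous methanol. Even if rutin made up a generous 1 mg per gram, a 50 mg portion would give only 50 micrograms per millilitre, so I would not expect precipitation at 10 °C. The red pigment is mostly zeaxanthin dipalmitate, which is very greasy and should largely stay in the pellet, away from the column.

Could anything change during eighteen hours in the tray? Chlorogenic acid can oxidize or rearrange into its isomers, mainly with heat, alkaline conditions or active enzymes. Here the tissue is ground frozen, the methanol suppresses enzymes and precipitates much of the protein, and the fruit makes the extract mildly acidic. The vials are also cool and shielded from light, and rutin needs much harsher conditions to lose its sugars chemically. Any slow loss would be spread across both treatments by the randomized order, adding a little noise without favouring either.

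What about the sugars and betaine that come along in the extract? Drought could raise their levels and alter ionization, which might mimic a change in phenolics. However, these very polar substances leave a typical reversed-phase column well before either target. Anything that does emerge alongside a target should suppress its labelled standard about equally, preserving the ratio, and the spiked samples would expose poor recovery.

Might droughted berries look richer simply because they hold less water? If dry matter rose from 20% to 25%, unchanged composition would appear a quarter higher by fresh weight. Expressing results per gram of dry weight removes that effect, and drying separate portions spares the analysed material from heat.

I am fairly confident that none of these risks would distort the comparison between the two sets of six plots. Go ahead as planned.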